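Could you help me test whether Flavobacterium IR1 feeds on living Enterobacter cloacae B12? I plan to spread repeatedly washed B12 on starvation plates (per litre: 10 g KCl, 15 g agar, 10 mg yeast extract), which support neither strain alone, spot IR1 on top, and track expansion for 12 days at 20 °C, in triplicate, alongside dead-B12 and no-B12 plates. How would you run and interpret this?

Run it as planned, with equal amounts of washed live and dead B12. Measure colony radius daily, and finish with selective B12 counts from equal plugs inside and well outside the IR1 colony. Sustained expansion on live B12, little without B12, and local loss of viable prey indicate predation. The dead-cell plates show what scavenging can support.

Could spontaneous B12 lysis feed IR1 instead? Washed Enterobacter generally survives starvation for weeks at 20 °C, so leakage should supply only a fraction of the food in a fully killed lawn. That would not explain expansion comparable to the dead-cell plates, or viable B12 disappearing specifically where IR1 has passed.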